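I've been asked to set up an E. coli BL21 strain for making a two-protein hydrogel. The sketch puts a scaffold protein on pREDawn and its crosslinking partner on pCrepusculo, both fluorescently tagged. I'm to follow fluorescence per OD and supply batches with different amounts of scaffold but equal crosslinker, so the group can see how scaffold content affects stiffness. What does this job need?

Equal blue won't necessarily give me equal crosslinker. In CmpX13, pCrepusculo's reporter reads lower without red when pREDawn is aboard. That might reflect cI or expression load, and it isn't established for BL21, but it would confound stiffness. I'll use inverter-free pREDusk with moderate blue. Red will then mean less scaffold, and I should expect only about a seventh of the peak output. I'll read both tags over a matrix of red and blue intensities, zero included. If scaffold runs short, pREDawn must pass that matrix in triplicate before I use it. I'm ordering pREDusk.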